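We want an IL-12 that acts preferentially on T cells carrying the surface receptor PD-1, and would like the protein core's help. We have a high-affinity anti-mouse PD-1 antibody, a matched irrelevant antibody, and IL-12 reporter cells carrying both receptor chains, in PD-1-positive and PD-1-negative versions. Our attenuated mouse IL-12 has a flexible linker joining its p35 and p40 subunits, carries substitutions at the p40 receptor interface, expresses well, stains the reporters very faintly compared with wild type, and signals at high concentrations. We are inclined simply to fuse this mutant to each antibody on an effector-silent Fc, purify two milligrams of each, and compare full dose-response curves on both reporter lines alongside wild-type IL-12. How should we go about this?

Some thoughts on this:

Very faint staining raises the question of whether the mutant is too weak to be rescued by targeting. Staining requires binding that survives washing, whereas signaling can follow brief occupancy of a few receptors. Activity at high concentrations shows that the mutant can still assemble a working receptor. One molecule confined within about 10 to 20 nm of its anchor has a local concentration on the order of 100 µM, so even with a large penalty for orientation, binding to PD-1 should compensate for substantially weakened affinity.

That same residual activity will stimulate PD-1-negative cells at sufficient doses, and spare receptors and reporter amplification may make the mutant more potent than its staining suggests. The goal, however, is preferential action. Amplification operates in both lines, while tethering benefits only the positive one, and full curves measure the resulting separation directly.

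Fusion could hinder the cytokine, or two copies on one antibody could restore some binding through avidity. Small amounts of aggregate could do likewise. These effects should be largely shared by the irrelevant-antibody fusion and would appear on PD-1-negative cells too, so they are unlikely to pass for targeting. Any remaining Fc receptor binding is similarly matched between the constructs.

The two reporter lines may also differ in their intrinsic sensitivity to IL-12. Wild-type cytokine measures that difference, while comparing the two fusions within each line isolates the contribution of PD-1 binding. Two milligrams of a fusion of roughly 200 to 300 kDa is about 7 to 10 nmol, ample for replicated small-volume titrations reaching high nanomolar concentrations.

The proposed approach is sound, so make both fusions and run the comparison as described. The likely result is a marked shift toward lower concentrations for the anti-PD-1 fusion on PD-1-positive cells, with both fusions similarly weak on negative cells. Confidence in that direction is fairly high, and the size of the shift is what the experiment will establish.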